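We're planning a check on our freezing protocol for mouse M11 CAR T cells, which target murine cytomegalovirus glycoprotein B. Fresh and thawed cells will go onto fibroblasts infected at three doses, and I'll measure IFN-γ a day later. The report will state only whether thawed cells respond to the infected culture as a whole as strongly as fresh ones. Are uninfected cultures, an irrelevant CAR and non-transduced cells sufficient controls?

Yes, they are. Free virions can activate mouse M11 cells in vitro, which matters when someone takes coculture cytokines as proof of infected-cell recognition. Your claim concerns the whole culture, so it holds whether cells, particles or both supply the trigger. Plate equal numbers of viable CAR-positive fresh and thawed cells on targets from the same infection, include your three controls, and harvest everything together. Repeat with independent preparations, compare IFN-γ at each dose, and report how much of the response to the infected culture survives freezing.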